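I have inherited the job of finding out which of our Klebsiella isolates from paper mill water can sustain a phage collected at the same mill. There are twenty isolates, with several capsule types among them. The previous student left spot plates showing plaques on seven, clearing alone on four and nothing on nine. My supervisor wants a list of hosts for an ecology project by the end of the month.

I could list seven, but the question is where the phage reproduces, and thirteen plates leave that open. Acinetobacter phages can multiply in broth on strains where they never plaque. Capsule differences might explain it, though that is unproven, so I must check whether Klebsiella behaves similarly. Turbidity will not tell me, since replication can leave growth unchanged.

Above all I need a readable lawn, so the best of my seven plaquing hosts becomes the indicator. I will dilute overnights of the thirteen 1:100 into 6 ml LB, in triplicate, with 10^4 PFU/ml. They get three days shaking at 37°C and daily hundredfold transfers. Before each transfer and at the end, I will titre filtrates on the indicator. I also need phage-only, cells-only and known-host tubes.

Mere leftovers would end at about 1 PFU/ml, invisible in a spot. Persistent counts well above that, with clean controls, earn "replicates in liquid". Disappearance, with the known host working, earns "no infection detected". A late or lone rise could be a mutant, so I would redo it from stock.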